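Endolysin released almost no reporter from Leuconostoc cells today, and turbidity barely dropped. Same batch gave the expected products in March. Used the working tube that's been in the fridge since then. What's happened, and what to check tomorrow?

Most likely the endolysin has lost activity in the fridge. The steady turbidity points to failed wall digestion rather than a reporter problem.

Tomorrow, resuspend exponential-phase cells in fresh buffer at an OD600 of about 0.8. Compare the fridge tube, a frozen aliquot at the same dose and buffer alone, reading for 30 to 60 minutes. Include mutanolysin plus lysozyme as a positive control.

If the frozen aliquot works, discard the fridge tube. If only the control works, check the buffer pH and any required metal or reductant, then prepare fresh enzyme. If nothing works, regrow the cells as in March, harvesting early and avoiding sucrose, which promotes dextran production.

Keep future stocks as single-use aliquots at -80 °C in 10 to 20% glycerol.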